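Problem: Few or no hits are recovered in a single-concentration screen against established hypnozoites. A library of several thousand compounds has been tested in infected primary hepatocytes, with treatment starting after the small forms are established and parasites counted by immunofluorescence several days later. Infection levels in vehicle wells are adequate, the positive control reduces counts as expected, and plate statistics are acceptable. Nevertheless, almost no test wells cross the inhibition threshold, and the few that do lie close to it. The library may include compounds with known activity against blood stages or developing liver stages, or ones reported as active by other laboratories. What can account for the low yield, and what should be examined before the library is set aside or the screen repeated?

The likeliest explanation is that the library contains very little that kills established hypnozoites. Hit rates well below 1% are normal, and activity against blood stages or growing liver stages rarely carries over. Still, good controls don't exclude these causes of missed hits:

- The readout may be too early, because dead forms can remain stainable for days. A fast-acting ionophore control won't reveal this, so try fixing four or more days later.
- Exposure may be inadequate through hepatocyte metabolism, precipitation or poor stocks. Check transfers and a sample of stocks by LC-MS, and consider daily redosing or 1-aminobenzotriazole, remembering that CYP inhibition can block activation of primaquine.
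- The dose may be too high for some compounds. Damaged hepatocytes may fail to clear dead parasites, so a compound active at a lower dose can look inactive at a toxic one.
- Scoring may hide activity if arrested schizonts or remnants count as hypnozoites. Examine size distributions, parasite nuclei and hepatocyte counts.
- Published actives may have been tested prophylactically, or with another species, donor or schedule, so compare protocols.

Reanalyse the existing images first. Schizont loss with known liver-stage actives shows that compounds were delivered and working. Then retest 20 to 30 borderline and reported hits from fresh powder at 1, 3 and 10 µM in triplicate, at both endpoints, including a slow-acting reference such as tafenoquine with chloroquine. Also retest compounds that lost about 20% or more of host nuclei at tenfold and hundredfold lower doses, whatever their parasite counts. Most will be simply toxic, so require inhibition without nuclei loss.

Repeat the screen only if a changed condition reveals reproducible activity. Otherwise, accept the negative result, pursue analogues of any confirmed weak hits and move to different chemistry.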